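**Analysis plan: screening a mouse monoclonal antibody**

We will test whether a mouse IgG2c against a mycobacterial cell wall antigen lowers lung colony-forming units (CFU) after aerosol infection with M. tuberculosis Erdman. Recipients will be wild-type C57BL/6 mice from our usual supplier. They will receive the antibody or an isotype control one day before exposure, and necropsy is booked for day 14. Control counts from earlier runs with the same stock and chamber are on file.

An antibody's effect on CFU can be measured only if control animals carry enough bacteria at harvest for a reduction to show. That becomes a concern when a wild-type schedule is transferred to mice with human Fcγ receptors. Despite their C57BL/6 background, those animals can have lower lung burdens at two weeks and catch up by four. Limited evidence favors harvesting them around day 21, with a second antibody dose on day 10.

The recipients here are wild-type C57BL/6 mice, for which two weeks is a workable endpoint. The day 14 necropsy will therefore proceed as booked, with the planned dosing and no preliminary strain comparison.

1. We will estimate the standard deviation of lung log10 CFU from the day 14 controls on file. These are a suitable source because they match the planned animals and harvest time.

2. Group size for 80% power will be approximately 16 × (SD/difference)², rounded up. The difference of interest is 0.5 log10 CFU. An SD of 0.35, for illustration, would require eight mice per group.

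3. Animals will be randomized to antibody or isotype control, with the sexes balanced, and both groups will be exposed in the same aerosol run.

4. On day 14, lungs will be homogenized, serially diluted and plated. Colonies will be counted without knowledge of treatment. Lung burden will be the primary outcome, since spleen counts are often undetectable this early.

5. As a routine quality check, we will confirm that control counts lie far enough above the detection limit to reveal the target reduction.

6. We will report the difference in mean log10 CFU with its 95% confidence interval. If all lungs give detectable counts, a two-sample t test will be used. Otherwise, undetectable counts will be treated as left-censored in a Tobit model.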